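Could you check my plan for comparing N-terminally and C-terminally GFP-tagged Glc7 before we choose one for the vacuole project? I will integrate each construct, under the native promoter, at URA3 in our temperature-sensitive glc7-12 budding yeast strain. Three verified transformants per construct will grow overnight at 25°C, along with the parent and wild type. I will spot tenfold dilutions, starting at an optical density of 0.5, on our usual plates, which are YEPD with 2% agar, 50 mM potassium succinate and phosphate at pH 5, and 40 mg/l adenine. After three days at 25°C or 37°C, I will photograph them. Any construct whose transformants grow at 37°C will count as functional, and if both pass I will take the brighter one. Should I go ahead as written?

Your test depends on glc7-12 failing at 37°C on these particular plates. Temperature sensitivity reflects the balance between residual enzyme activity and what the cell needs, and the medium can shift that balance. Glc7 contributes to cell wall integrity and ion homeostasis as well as mitosis, so acidic buffering and added potassium might ease the defect. The buffer is far weaker than standard osmotic support, and it need not relieve a mitotic block, so rescue is only a risk. Your parent control will expose it, but your pass rule currently ignores that control.

Reversion or repair of the mutant allele could also produce growth, but agreement among three transformants across the dilutions makes that unlikely. The 25°C plates will reveal unequal loading or substantial toxicity. Residual mutant protein could help a partly defective fusion, so passing would demonstrate support of growth in this background without establishing normal vacuolar function.

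Brightness is less well protected. Even with the native promoter, tandem integration at URA3 can raise expression, making a weak fusion look both functional and brighter. Excess Glc7 can also impair growth, so more signal is not necessarily better.

I would go ahead with two precautions. First, count a construct as passing only if it grows approximately like wild type while the parent fails on the same 37°C plate. If the parent grows, treat the test as uninformative and repeat it on unbuffered YEPD. Second, use brightness to break a tie only between confirmed single-copy integrants.

I expect at least one fusion to complement, with moderate confidence. I cannot tell beforehand how restrictive your medium will be, but with the parent failing alongside, I would trust the result.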